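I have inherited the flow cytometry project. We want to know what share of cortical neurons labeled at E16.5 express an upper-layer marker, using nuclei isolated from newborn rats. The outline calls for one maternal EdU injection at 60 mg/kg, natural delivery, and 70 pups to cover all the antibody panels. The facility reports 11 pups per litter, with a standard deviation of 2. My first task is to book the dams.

Dividing 70 by 11 is tempting, but those 11 pups come from mothers that never received EdU. Whatever instrument reads the label, the embryos must live with it until birth, and above about 25 mg/kg its delayed toxicity can thin the litter. Booking extra rats would leave that cause in place.

So I will change the dose to 25 mg/kg first. That lets me provisionally keep 11 as my mean. For roughly 95% assurance, I need n dams such that 11n − 1.645 × 2 × √n is at least 70. Seven give about 68 and eight give about 79, so I will book eight, spread over several deliveries.

Even 10 mg/kg shows clearly in sections, but I must verify separation on our cytometer against unlabeled nuclei. If it is poor, I will work on the click staining first. Because the dose boundary is not sharp, I will also count live newborns against facility records, and step toward 10 mg/kg if numbers sag while the positive peak stays distinct.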